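Green spots low in a fly's brain are supposed to mark the output sites of chosen neurons, because the reporter should be silent until a genetic driver turns it on. Yet stray spots can appear there with unrelated drivers, possibly because the reporter needs no driver to make a little protein.

Now take targeted nanopore sequencing, where unwanted DNA ends are stripped of phosphate so they can't accept adapters. They probably still join by one strand, and in amplified cDNA, with its enormous number of ends, useless adapters crowd the pores. In both cases, something supposedly disabled seems to retain enough function to matter.

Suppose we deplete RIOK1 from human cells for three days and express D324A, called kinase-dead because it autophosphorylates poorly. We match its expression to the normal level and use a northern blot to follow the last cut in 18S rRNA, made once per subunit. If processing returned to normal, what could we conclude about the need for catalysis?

We would be treating a small alteration as total inactivation, although it may leave part of the chemistry intact. Like the reporter, our mutant is assumed silent. Like the DNA end, it might manage half a reaction. Here each subunit needs only one event, so even a slow enzyme might keep up if cells have RIOK1 to spare, and we'd underrate catalysis.

Structural evidence suggests which half survives. D324A on mature particles appears to contain ADP and a phospho-aspartate, as though it splits ATP but struggles to let go. Measuring released phosphate could miss that entirely. So conclude only that the mutant supports processing and that normal autophosphorylation appears unnecessary. To go further, incubate stalled precursors for an hour with buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP, using both proteins. Stimulation by the analogue is the evidence you need to argue that binding is enough.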